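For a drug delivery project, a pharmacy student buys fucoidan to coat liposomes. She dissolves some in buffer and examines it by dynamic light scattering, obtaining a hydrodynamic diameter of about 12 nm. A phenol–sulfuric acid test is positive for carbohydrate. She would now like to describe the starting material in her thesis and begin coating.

Establish that this lot contains fucose and sulfate before coating anything.

1. Why are her readings insufficient? Scattering does not identify a substance, and a glucose polymer could give both results.

2. What should she measure? She should quantify fucose per gram by chromatography after acid hydrolysis, seek the infrared sulfate band at 1210–1260 cm⁻¹, and estimate sulfates per sugar from elemental analysis as 2.25 × (%S/%C), assuming six-carbon sugars and only bound sulfate.

3. When can she proceed? She can proceed when the tests agree on substantial fucose and sulfate. If either is missing, she should replace the powder.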